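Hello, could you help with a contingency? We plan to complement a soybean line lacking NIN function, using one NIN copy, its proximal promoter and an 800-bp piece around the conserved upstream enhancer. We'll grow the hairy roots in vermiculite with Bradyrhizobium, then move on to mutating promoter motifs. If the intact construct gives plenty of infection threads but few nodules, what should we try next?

I'd look first at how tightly you've cut the enhancer. Sequence that looks unconserved can still help, perhaps through binding sites or spacing, and without it a construct may scrape through one task while doing another well. Further mutations then look more sweeping than they should.

Sparse nodules would make me suspect that of your 800 bp, though I can't be sure in soybean. Simply growing more plants could leave you labelling an infection motif as essential for organogenesis.

That happens with Lotus NIN on a 1-kb enhancer fragment, whereas about 5 kb rescues better and keeps nodules when the infection motif is mutated. Try several kilobases of native sequence centred on your core. Compare the fractions of transgenic root systems with threads and with infected nodules, and start mutating on the version nearest wild type for both.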